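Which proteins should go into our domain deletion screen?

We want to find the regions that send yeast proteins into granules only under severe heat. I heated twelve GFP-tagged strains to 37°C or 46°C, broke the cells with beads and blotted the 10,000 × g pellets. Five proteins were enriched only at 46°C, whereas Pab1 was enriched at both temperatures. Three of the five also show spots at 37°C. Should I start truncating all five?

Check the list before cloning, especially those three. Mild-heat assemblies can fall apart during lysis while severe-heat granules survive, so your screen could map what keeps a protein attached in an extract when you meant to map recruitment. Pab1 can remain in the pellet while other proteins wash away.

Repeat both temperatures and an unstressed control, splitting each culture the moment heating ends. Harvest one half directly. Give the other 1% formaldehyde for 1 hour in ice water, quench with 0.1 M glycine and wash. Lyse both cold, clear at 2,000 × g, then pellet at 10,000 × g, each for 10 minutes. Heat the fractions in sample buffer at 95°C for 20 minutes and blot.

Compare each pellet-to-supernatant ratio with that of identically processed unstressed cells, checking that Pyk1 stays soluble. A protein with foci at 37°C and enrichment only after fixation is probably recruited but loosely held, so remove it from your severe-only list. Evidence for this recovery is thin, so pilot the fixation and check it against counts of foci.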